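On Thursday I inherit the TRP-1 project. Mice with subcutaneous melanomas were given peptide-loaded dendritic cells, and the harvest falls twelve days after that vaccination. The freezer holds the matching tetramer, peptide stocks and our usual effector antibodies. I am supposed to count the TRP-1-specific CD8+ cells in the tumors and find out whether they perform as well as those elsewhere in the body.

Holding on to tetramer can demand more of a cell's receptors than responding to plentiful peptide does. My freshly primed, self-reactive tumor cells might thus be impaired and still easier to find by IFN-γ. That rules out using tetramer as the denominator for percent functional.

After taking blood and perfusing, I will divide each suspension between unstimulated tetramer staining and a five-hour culture with about 1 µg/mL peptide. Brefeldin A goes in after sixty minutes, and CD3-dim and CD8-dim responders stay in the analysis. For each tissue, I will calculate net tetramer percentage divided by net IFN-γ percentage. Undercounting becomes likely if blood sits near one and tumor sits lower. Evidence across antigens is lacking, so I cannot borrow a correction factor.

Performance gets tested through a tenfold dilution series reaching a plateau, with every response divided by its own top-dose value. I will look for tumor responses fading sooner than splenic ones, along with dimmer IFN-γ and less TNF-α and CD107a among producers. Digested spleen and surface receptor staining will help me interpret any gap.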